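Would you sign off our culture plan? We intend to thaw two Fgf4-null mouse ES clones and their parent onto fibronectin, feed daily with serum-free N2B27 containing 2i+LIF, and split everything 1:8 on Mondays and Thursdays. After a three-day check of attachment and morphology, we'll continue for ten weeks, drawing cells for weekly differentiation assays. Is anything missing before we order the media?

I would change one thing. You are letting a check lasting days approve a regime lasting months, for cells that lack a gene the parent has. Slow or late effects pass such checks. If a culture then grows less between splits than you dilute it, it shrinks at each passage, however healthy it first looked.

Your two knockouts are the cultures at risk. Fgf4-null ES cells can lose much of their proliferation rate during extended serum-free culture in 2i+LIF. Having MEK inhibited already doesn't prevent this, and the mechanism is unknown. The evidence is limited, so I can't say in which week it might appear, but a fixed 1:8 split could leave you without cells for the later assays.

Add fetal bovine serum to your order and give the mutants 10% from the day you thaw them, keeping 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. The parent can remain serum-free, though a control with matching serum history is useful. Count at every passage, and if a clone expands only fivefold, split it no more thinly than 1:5. Each week, transfer the cells destined for differentiation into serum-free 2i+LIF at least one day ahead.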